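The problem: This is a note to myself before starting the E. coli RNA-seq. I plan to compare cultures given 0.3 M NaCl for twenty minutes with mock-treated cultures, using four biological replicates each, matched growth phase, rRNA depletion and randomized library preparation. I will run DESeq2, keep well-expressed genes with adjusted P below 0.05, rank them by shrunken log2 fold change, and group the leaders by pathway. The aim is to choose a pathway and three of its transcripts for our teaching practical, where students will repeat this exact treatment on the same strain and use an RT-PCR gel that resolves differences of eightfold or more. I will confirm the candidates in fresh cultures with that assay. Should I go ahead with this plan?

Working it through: What I need from this experiment is three transcripts from one pathway that give an obvious difference on a student gel, so I should judge the plan against that.

Could ranking by fold change mislead me? It favours genes that go from nearly off to strongly on, and overlooks regulators or whole pathways that shift modestly. That would matter if I were asking which response contributes most to salt tolerance. But a crucial gene that moves twofold is useless on a gel that needs eightfold, so effect size is the property I want. Shrinkage and the expression filter already keep noisy, low-count ratios from the top.

Might nothing reach a log2 change of three? From what I know of E. coli, osmotic upshift strongly induces compatible solute uptake and synthesis, including proVWX and otsBA, and twenty minutes at 0.3 M is a reasonable window. The three leaders might share an operon, which would weaken them as independent evidence for a pathway, but I only need them to demonstrate a response.

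Could the changes be transient, specific to this strain, or partly due to slowed growth? They could, but the students will use the same strain, dose and timing, so they should see them whatever the cause. Matched growth phase, mock treatment and randomized preparation cover the likely confounders, and four replicates are ample for effects this large.

That leaves the transfer from sequencing counts to bands. A global shift in transcription could skew normalization, or endpoint PCR could plateau and hide a real difference. Either could spoil a candidate, but confirmation in fresh cultures with the classroom assay tests this directly. It will also expose any leader that got to the top by luck.

None of these objections survives the purpose and the design, and I am confident of finding a usable set. I will go ahead as planned.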